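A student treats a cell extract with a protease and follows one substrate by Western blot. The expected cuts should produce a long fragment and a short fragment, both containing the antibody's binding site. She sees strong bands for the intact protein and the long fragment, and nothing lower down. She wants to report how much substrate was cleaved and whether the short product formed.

**Question 1. Can she read the proportions from the band intensities?**

Not yet. Even denatured forms sharing a complete epitope can give very different signals per molecule, however linear the imaging. Support for this is qualitative and narrow, so she must test her own antibody against a measurement that uses no antibody.

**Question 2. How does she make that comparison?**

She digests purified substrate at several protease doses, identifies the products by mass spectrometry, and analyzes matched loads by Coomassie staining and blotting within their linear ranges. Stain intensity divided by sequence mass estimates relative moles. Blot intensity divided by those moles gives each form's factor, r. Her experimental intensities, I, then yield percentages of tracked forms as 100 × (I/r)/Σ(I/r). This should also reproduce a second digest's stained composition.

**Question 3. Does the strong long fragment show that she would have seen the short one?**

No, it establishes only its own detectability. She must spike the short fragment into denatured extract. If a meaningful amount remains invisible, she needs another antibody or targeted mass spectrometry.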